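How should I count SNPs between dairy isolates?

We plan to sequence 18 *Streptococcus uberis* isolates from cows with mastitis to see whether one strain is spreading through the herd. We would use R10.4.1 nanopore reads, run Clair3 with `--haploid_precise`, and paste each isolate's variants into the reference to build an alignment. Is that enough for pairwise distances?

Best answer: Check unreported sites before filling them with reference bases. In *Klebsiella pneumoniae* ST323, that setup silently drops some well-supported SNPs that Clair3 labels heterozygous. Whether streptococci are affected is unsettled, so start by running BCFtools on a few alignments and rerunning Clair3 without the flag. Where BCFtools passes a site labelled heterozygous, inspect depth, mapping quality and bases on each strand. Neither mapping nor assembly always wins. Use mapping by default, validate against Illumina in your species, and cross-check borderline clusters with polished assemblies.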